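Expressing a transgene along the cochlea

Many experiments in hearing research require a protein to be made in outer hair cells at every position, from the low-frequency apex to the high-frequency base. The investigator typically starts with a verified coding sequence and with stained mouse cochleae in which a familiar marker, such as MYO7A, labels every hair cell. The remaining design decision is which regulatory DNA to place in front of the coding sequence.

For this purpose, the standard Myo7a promoter should be replaced. Staining reveals several isoforms at once, but the promoter tracks only the canonical one. It drives inner hair cells strongly, apical outer hair cells weakly and basal outer hair cells hardly at all. The last group is thought to use a different transcription start, although this remains an inference.

One alternative places CAG and a loxP-flanked stop before the coding sequence and polyA, with Atoh1-Cre or Gfi1-Cre removing the stop. Verify outer hair cell expression in each turn at the experimental age.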